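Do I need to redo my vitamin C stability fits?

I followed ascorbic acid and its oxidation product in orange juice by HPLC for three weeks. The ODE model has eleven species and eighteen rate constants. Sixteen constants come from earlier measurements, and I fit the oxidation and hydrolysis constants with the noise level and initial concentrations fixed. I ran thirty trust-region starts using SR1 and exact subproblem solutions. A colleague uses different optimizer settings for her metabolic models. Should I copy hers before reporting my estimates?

Best answer: A quick verdict based on “eighteen constants, SR1, exact steps” would send you off to rerun a perfectly reasonable setup. What counts is the number of constants being estimated, and yours is two.

The concern applies to larger, poorly identifiable fits with approximate Hessians. In those, minimizing each quadratic model over just the gradient–Newton plane tends to produce more successful starts for the gradient evaluations spent. Full-space steps seem more vulnerable to faulty curvature, including the negative curvature SR1 can introduce. Groups have had mixed results, so anyone with such a model should test both solvers on a common set of starts.

With two unknowns, any two independent directions span the whole space. The subspace solver would be solving the same subproblem as yours, apart from degenerate steps where its directions coincide.

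Keep your settings. Check that several runs finish within two negative log-likelihood units of the lowest value, inspect the residuals, and plot the likelihood over a grid of both constants. If those look sound, report the estimates with their confidence intervals.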